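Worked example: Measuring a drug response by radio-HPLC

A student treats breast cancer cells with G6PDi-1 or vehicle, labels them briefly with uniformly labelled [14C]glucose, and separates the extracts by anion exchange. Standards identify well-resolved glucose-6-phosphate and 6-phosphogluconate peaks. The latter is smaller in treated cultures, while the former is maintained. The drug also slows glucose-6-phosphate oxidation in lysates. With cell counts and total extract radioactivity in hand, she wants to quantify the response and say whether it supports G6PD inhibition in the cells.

Interpretation starts with the identity of the tracer. When cells are labelled with FDG, the enzyme meets a fluorinated substrate, and inhibition measured with glucose-6-phosphate is an unsafe guide. G6PDi-1 and DHEA can then increase uptake and oxidised products, although those products decline after G6PD knockdown and change little after H6PD knockdown. Experience is not uniform across laboratories, so FDG users should check their own system with FDG-6-phosphate assays and a separate knockdown of each enzyme.

This student used [14C]glucose. It behaves essentially as ordinary glucose does, so the enzyme encounters the same substrate in the cell and in the cuvette. There is no substrate mismatch to investigate, and she can proceed with the conventional analysis.

1. Confirm that treated and vehicle cultures had the same labelling time, glucose concentration and tracer specific activity.
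2. Subtract background and integrate the radioactive peaks using consistent boundaries. Count any residual lactone with 6-phosphogluconate, to which it hydrolyses.
3. Divide the product area by the total radioactive peak area to obtain its fraction.
4. Multiply this fraction by the total extract radioactivity and divide by cell number. Repeat for glucose-6-phosphate.
5. Calculate the percentage decrease as 100 × (1 − product per treated cell/product per vehicle cell).
6. Report the mean and spread across independent cultures, alongside the precursor values and the lysate result.

Less labelled product, with the labelled precursor maintained, is the expected result of inhibiting the step between them. The preserved precursor also argues against a simple shortage of tracer entering the cells. She can therefore report that the data support G6PD inhibition in these cultures. As with any metabolite measurement, the percentage describes the labelled pool, which reflects both formation and consumption, and should be reported as a change in that pool.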